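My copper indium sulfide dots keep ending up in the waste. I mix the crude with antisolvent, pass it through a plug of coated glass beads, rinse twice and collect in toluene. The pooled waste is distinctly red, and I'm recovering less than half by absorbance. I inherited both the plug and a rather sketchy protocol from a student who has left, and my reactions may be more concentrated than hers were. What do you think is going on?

My best bet is that your antisolvent is clumping the dots, and clumps stick poorly and wash through the gaps. Hydrophobic beads can instead hold dots in a film of the crude's own oil, which needs a solvent that doesn't mix with it, such as methanol for octadecene. A more concentrated crude could also overload the plug. The other candidates are too little antisolvent, since small copper indium sulfide dots can be stubbornly soluble, and a rinse that redissolves them.

To tell these apart, run a quarter of your usual load and collect the flow-through and each rinse separately. Spin any red fractions.

If the flow-through gives a solid red pellet, the dots are clumping. Shake a little crude with beads and methanol, since oil film capture may not carry over from CdSe to your recipe. If the beads take on a red coat, wet the plug with methanol, load and rinse with it, then give one short ethanol rinse before the toluene.

If it is clear red and gives no pellet, they are still dissolved. Titrate a little crude to find how much antisolvent leaves a colourless supernatant. If you get oily droplets, check that they coat the beads. Switching to acetone or isopropanol would probably dissolve the oil you need.

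If the smaller load gives much better recovery, or colour only breaks through late in loading, the plug is overloaded, so split the batch or use more beads. If the red is mainly in the rinses, make them richer in methanol and shorten any ethanol rinse.

Since the plug is inherited, wash it well with toluene, dry it, and check that water sits on the beads, assuming the coating is hydrophobic. Replace them if it soaks in.

Keep that red waste, because adding antisolvent until cloudy and spinning at about 5000 × g for ten minutes should recover most of the dots. That is also your fallback for the next batch.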